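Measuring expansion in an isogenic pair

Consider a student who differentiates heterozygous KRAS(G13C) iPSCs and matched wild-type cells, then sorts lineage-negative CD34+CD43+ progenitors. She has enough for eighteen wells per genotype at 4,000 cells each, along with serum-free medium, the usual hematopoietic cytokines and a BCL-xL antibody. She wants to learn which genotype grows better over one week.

The answer depends on the cytokines, so a single cocktail is insufficient. SCF plus FLT3L favors mutant survival and cycling, whereas IL-3 leaves mutants fewer than wild type.

She should divide her wells among SCF/FLT3L, SCF/FLT3L/IL-3 and SCF/TPO/FLT3L/IL-3, then calculate each medium's mutant-to-wild-type ratio of viable cells. EdU and death assays that include dying cells should explain those ratios. BCL-xL cannot substitute, because surviving mutants express more even when their population trails.

Since results vary among laboratories, she should verify in fresh differentiations that IL-3 drives the ratio under one.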